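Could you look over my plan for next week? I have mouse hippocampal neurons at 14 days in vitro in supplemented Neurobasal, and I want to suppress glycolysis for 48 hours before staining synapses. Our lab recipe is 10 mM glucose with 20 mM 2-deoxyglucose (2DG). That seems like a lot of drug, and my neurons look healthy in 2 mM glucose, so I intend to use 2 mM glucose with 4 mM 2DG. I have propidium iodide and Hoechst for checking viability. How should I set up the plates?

Go back to 10 mM glucose with 20 mM 2DG as your starting condition. That mixture can leave survival at control levels, whereas 2/4 mM is likely to kill more neurons despite containing less drug. Glucose that suffices alone can become inadequate once a competitor is present, possibly because the remaining flux drops below what survival requires.

The evidence for this trend is limited, so run a pilot in independent preparations.

1. Plate wells for 10, 5, 2 and 1 mM glucose alone.
2. Pair each level with twice as much 2DG, and make matching controls with mannitol replacing the 2DG.
3. At 48 hours, divide propidium iodide-positive nuclei by Hoechst-positive nuclei, and compare each mixture with its own control.
4. Choose a mixture without excess death and follow it to 72 hours or beyond.
5. Confirm that this exact mixture inhibits glycolysis, for example by a lower NADH/NAD+ ratio after about two hours.

If neurons still die, try raising the glucose. Diluting both sugars will probably make matters worse.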